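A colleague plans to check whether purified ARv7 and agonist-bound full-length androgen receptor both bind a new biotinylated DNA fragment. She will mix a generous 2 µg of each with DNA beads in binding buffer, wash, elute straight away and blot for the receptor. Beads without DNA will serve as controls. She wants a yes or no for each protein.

Generous loading becomes a concern when ARv7 on DNA beads must capture coactivators from nuclear extract. There, roughly four times the best input lowers recovery, so each isoform's amount is best chosen by titration against a known coactivator. Her beads, however, go directly from binding and washing to elution. They never meet extract, and the only thing measured is the receptor itself, so there is no coactivator recovery to lose. The DNA-free controls will reveal any sticking to the beads. She should go ahead with 2 µg of each protein.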